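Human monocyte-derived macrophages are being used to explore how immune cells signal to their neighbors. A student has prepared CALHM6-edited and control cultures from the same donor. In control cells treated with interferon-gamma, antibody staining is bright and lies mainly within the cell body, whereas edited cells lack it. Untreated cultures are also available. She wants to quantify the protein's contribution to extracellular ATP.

The staining is mainly internal, so little of this abundant protein may be available at the surface.

Question 1. Would a short calcium-free incubation reveal its contribution?

Answer. It probably would not. That treatment triggers release through CALHM1 but gives no detectable CALHM6 signal, most likely because CALHM6 has yet to be recruited to the membrane. She could wrongly conclude that it plays no part.

Question 2. How should she obtain her samples?

Answer. She should stimulate equally dense, previously untreated cultures with poly(I:C) (50 µg/ml) and LPS (100 ng/ml) in their usual calcium-containing medium. ARL 67156 (1 mM) must be present throughout to preserve ATP, including in unstimulated wells. The medium stays on for three hours at 37°C and is then assayed by luciferase.

Question 3. How should she interpret the readings?

Answer. She should find how much stimulation raises ATP in each culture, then take the edited value from the control value, checking LDH for cell damage. The supporting evidence is sparse and comes from mouse macrophages, so she should sample several time points to confirm the timing in human cells.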